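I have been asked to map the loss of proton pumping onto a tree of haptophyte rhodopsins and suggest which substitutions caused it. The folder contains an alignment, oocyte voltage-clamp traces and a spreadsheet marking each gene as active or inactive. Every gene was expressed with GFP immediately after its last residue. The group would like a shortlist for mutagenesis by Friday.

First I must recode every "inactive" as undetermined and request retests. A direct C-terminal tag, even a short epitope, can eliminate a functional pump's current, so I could be mapping cloning artifacts.

Each silent gene needs two versions recorded in one oocyte batch. One stays untagged. Since weak delivery also hides activity, the other gets an N-terminal leader (rat gastric H+/K+-ATPase β-subunit residues 1–105) and the Kir2.1 trafficking signal between rhodopsin and GFP. The precedent is essentially one protein, so these recordings must show whether it applies here. My shortlist waits.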